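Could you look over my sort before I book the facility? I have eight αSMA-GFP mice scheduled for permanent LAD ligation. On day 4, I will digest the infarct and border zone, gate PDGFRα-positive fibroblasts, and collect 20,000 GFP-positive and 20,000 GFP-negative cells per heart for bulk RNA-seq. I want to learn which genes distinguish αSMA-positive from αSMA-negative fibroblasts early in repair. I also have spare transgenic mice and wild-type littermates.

Plan to sort on αSMA antibody. At day 4, expect most green cells to be genuine but roughly four in five αSMA-positive cells to lack GFP, probably because the reporter lags. They would enter your negative sample and flatten the differences.

That estimate rests on little evidence, so co-stain GFP and αSMA in spare day 4 hearts, excluding immune, endothelial and mural cells. Set thresholds with injured littermates, uninjured fibroblasts and fluorescence-minus-one controls. Keep GFP sorting only if agreement exceeds 90% in both directions and under 10% of GFP-negative fibroblasts contain αSMA.

Otherwise, apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Collect antibody-positive fibroblasts and those negative for both antibody and GFP. Pilot RNA quality with fixation-compatible extraction and library kits. Before sequencing, check both tubes for αSMA protein and Acta2 RNA.

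If fixation proves unworkable, validate day 10, when agreement should exceed 90% both ways. You would then be studying a later stage of repair.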